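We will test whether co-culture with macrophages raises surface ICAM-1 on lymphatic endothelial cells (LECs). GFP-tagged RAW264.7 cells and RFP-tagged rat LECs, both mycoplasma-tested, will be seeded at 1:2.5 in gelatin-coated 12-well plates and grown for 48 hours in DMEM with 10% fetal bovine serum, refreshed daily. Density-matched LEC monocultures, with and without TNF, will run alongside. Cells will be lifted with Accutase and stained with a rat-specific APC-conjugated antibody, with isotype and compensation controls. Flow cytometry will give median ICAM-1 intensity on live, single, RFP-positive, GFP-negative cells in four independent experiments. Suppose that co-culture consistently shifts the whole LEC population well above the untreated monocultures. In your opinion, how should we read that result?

Let's follow an LEC through the 48 hours. It settles on gelatin in DMEM without added endothelial growth factors, which may be mildly stressful, but the monocultures get the same treatment. Its macrophage neighbors divide quickly, consume glucose and release acid. Daily feeding limits those swings, and whatever remains is part of being in co-culture. Feeding also removes secreted signals, but that would tend to shrink the response.

Next we lift the cell. Accutase could trim surface protein, but every group meets the same enzyme, and the TNF wells show whether induced ICAM-1 survives harvesting. Macrophages disturbed by lifting might release cytokines, yet making new ICAM-1 takes hours, so a normal harvest should preserve the level reached in the well.

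In the staining tube, could our LEC borrow its brightness? Macrophages can capture antibody through Fc receptors, but the singlet and GFP gates remove them and most attached pairs. Transferred mouse ICAM-1 should be invisible to a rat-specific antibody. A macrophage that has eaten red debris and lost GFP might slip through, but such cells would form a tail or separate cluster rather than move the whole population. The isotype and compensation controls cover general stickiness and spillover.

That leaves what the LEC actually responded to. Mouse TNF can act on rat cells, so cytokines are plausible, as are contact and metabolic stress. RAW264.7 cells can also shed murine leukemia virus capable of infecting rat cells. These possibilities limit what we can say about mechanism or macrophages generally, but each would still be a real effect of this co-culture.

We should read the result as showing that co-culture with RAW264.7 cells raises surface ICAM-1 on rat LECs under these conditions, with the mechanism left open. I am fairly confident that the risk of a measurement artifact is low, and would go ahead as planned.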